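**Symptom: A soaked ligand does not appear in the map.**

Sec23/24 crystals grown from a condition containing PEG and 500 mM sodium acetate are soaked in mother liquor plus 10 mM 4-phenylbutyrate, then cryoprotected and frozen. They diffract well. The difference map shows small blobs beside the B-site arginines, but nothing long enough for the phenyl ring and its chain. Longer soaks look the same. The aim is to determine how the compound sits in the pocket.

**Remedy:** Move the crystals into an acetate-free, chloride-based solution before soaking, and keep acetate out until they are frozen.

**Reason:** The B site holds carboxylates with a cluster of arginines, and acetate binds there too. At 500 mM, it can place two ions in the pocket, which may explain the blobs. The ligand has only millimolar affinity and faces a fiftyfold excess of competitor. Longer soaking cannot shift that equilibrium.

**Procedure:**

1. Make a stabilizing solution with NaCl in place of sodium acetate, keeping the precipitant and ionic strength similar. If acetate was buffering the drop, maintain the pH with a buffer that has no carboxylate groups.
2. Replace any other acetate salts, such as magnesium acetate, with their chlorides. Check the protein stock and additives as well.
3. Pass the crystals through several fresh drops to wash out the mother liquor. If they crack, make the exchange in smaller increments, or screen for growth in chloride.
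4. Soak in the new solution with sodium 4-phenylbutyrate, trying a range around 10 mM and higher if the crystals tolerate it. Check the pH after adding the ligand.
5. Prepare the cryoprotectant with chloride and the same ligand concentration, since a weak binder washes out quickly.
6. Treat a control crystal identically, substituting equimolar NaCl for the ligand.
7. Collect both datasets and compare omit maps. Build the compound only if density extends beyond the carboxylate position and is absent from the control.

**Limits:** For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate). Acetate's affinity is not established, so the gain in occupancy cannot be predicted. To check it, compare acetate and chloride soaks at equal ionic strength, each with and without ligand. If the pocket remains empty in chloride, examine whether crystal contacts obstruct it.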